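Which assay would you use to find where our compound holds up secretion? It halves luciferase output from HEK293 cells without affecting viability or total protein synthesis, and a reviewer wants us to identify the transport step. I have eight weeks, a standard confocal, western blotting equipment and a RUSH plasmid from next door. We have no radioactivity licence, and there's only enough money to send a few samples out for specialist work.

I'd use RUSH with a fixed confocal time course, provided the plasmid has an ER hook and secretory cargo.

1. Pretreat cells with compound or vehicle, matching your luciferase conditions. Include brefeldin A (5 µg/ml) as a blocked control.
2. Add 40 µM biotin and fix at 0, 10, 20, 40, 60 and 120 minutes.
3. Stain separately for Sec31A (ER exit sites), GM130 (cis-Golgi) and TGN46, quantifying overlap across three experiments. Delayed Golgi filling indicates impaired ER export or delivery, while delayed emptying indicates a later block.
4. Confirm by blotting medium and lysate for soluble cargo, or by surface staining for membrane cargo.

For N-glycosylated cargo, Endo H resistance independently reports medial Golgi arrival. Check retention first, since biotin in medium causes leakage, and reserve your money for electron microscopy of the affected compartment.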